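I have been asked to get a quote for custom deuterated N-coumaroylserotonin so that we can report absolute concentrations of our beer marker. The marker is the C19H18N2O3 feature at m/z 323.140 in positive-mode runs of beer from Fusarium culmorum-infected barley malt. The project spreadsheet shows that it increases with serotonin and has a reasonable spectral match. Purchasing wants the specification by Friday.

I could be ordering the wrong molecule. In such beer, this feature can track serotonin and look broadly right while giving cinnamoyl at 131.050, where coumaroylserotonin gives 147.044. That places the extra oxygen on the amine without changing the formula. Before ordering, I will read our sample's acyl ion and spike in unlabeled coumaroylserotonin. Separate peaks with different acyl ions would cancel the order. I would then monitor 323.1 → 131.05 and report relative responses for a putative oxygenated cinnamoyl-serotonin derivative until we have a matching standard.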